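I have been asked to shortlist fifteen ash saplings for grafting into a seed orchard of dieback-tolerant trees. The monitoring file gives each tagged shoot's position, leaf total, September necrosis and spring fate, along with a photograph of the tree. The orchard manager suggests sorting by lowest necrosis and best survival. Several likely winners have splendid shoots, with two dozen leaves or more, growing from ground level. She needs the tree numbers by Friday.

Those winners sound like collar sprouts, so I should look at the crowns above them. Vigorous sprouts can stay green and survive winter even on highly susceptible ash, and a simple sort could send our worst trees for grafting. I will put shoots with more than 20 leaves in their own class, then rank trees on ordinary branch shoots and crown condition. Sprouts alone will earn no tree a place. The evidence for this effect is limited, so I will check the cutoff by plotting both scores against leaf count within plots and years.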